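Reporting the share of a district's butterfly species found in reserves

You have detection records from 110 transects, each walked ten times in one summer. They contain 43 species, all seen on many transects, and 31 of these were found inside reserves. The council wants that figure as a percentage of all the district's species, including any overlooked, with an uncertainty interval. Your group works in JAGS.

Check the denominator first. With a data-augmented occupancy model and a Beta(0.001, 1) inclusion prior, nearly complete surveys produce the worst R-hat for richness N, from above 1.5 to infinity, because inclusion indicators mix very slowly. Sparse surveys usually escape this but give wide, often inflated totals.

Your records look nearly complete, so longer runs may not help. Start chains with different indicators, diagnose hyperparameters separately, and inspect every trace of N. Calculate 100 × 31/N per draw, reporting any persistent sticking, since chains frozen at 43 make the percentage look exact.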